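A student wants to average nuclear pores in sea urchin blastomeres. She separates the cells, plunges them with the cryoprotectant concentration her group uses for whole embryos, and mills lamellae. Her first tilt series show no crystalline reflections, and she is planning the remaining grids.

What does her ice check leave unanswered? It cannot show whether she used too much cryoprotectant, which lowers contrast and hampers alignment.

Could the surplus be substantial? Yes. Separated 6/8-cell mouse blastomeres vitrify with 2.33% each of DMSO and ethylene glycol, roughly a third of the whole-embryo dose, though not reliably with 1.75%.

What should she do next? She should freeze a descending concentration series, inspect several lamellae per level, and choose the weakest mixture that always vitrifies. The mouse value may not transfer to marine cells.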